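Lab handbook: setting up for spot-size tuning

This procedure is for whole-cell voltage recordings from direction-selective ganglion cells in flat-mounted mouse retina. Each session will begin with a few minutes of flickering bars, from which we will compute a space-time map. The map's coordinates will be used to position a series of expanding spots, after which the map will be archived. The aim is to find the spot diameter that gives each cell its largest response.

1. Use the ordinary map from the recorded cell. Extra work is needed when such a map is asked to explain direction selectivity, because in simulated ganglion cells, differences in input size, surround or inhibition can produce tuning without leaving a distinctive feature. Here the map only tells you where to put the spots, and hidden differences among inputs cannot change that answer.

2. Present independently flickering black and white bars, first vertical and then horizontal. Each orientation supplies one coordinate.

3. Average the voltage following bar onset at each position, keeping light and dark bars separate so that opposing responses do not cancel.

4. Take the spatial profile at the response peak and fit its center. The profile is clearest at that moment.

5. Repeat the fit on each half of the recording. If the positions disagree by an appreciable fraction of your smallest spot, collect more data, since an off-center spot distorts size tuning.

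6. Center the spots on the fitted coordinates and run the series. There is no need to record individual inputs.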